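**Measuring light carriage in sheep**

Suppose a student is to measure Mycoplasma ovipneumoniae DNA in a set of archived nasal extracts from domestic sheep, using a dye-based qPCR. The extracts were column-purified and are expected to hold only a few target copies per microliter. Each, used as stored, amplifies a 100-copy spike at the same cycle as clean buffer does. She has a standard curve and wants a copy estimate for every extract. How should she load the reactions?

She should load the extracts undiluted, at the usual 2 µl per 20 µl reaction.

Sheep swab DNA does sometimes need other treatment. Column extracts can inhibit a dye-based assay for this organism, and undiluted nasal samples then miss most infections. When that possibility is open, the default is to sample the nasopharynx, add a 1:10 well, and cross-check negatives by conventional PCR and sequencing.

Here the spike closes the question for these extracts. An inhibitory sample would delay or erase the signal from a small amount of added target, and each of hers behaves like buffer. Dilution therefore has nothing to rescue.

It would also carry a cost. An extract with three copies per microliter supplies about six copies to an undiluted well. At 1:10, it supplies less than one on average, so many wells would contain no target at all.

Counts this low vary by chance, which makes replicates worthwhile. She should run undiluted replicates with a no-template control, confirm the melt peaks and read the estimates from her standard curve.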